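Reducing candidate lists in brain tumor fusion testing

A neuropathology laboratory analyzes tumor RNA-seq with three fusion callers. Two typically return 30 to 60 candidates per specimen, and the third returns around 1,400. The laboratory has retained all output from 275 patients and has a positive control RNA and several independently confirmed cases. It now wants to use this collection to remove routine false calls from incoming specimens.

The third caller supplies more than nine tenths of all calls. A table that counts any report would therefore chiefly describe that program's mistakes. If these include a true driver pair, the driver will appear common and be deleted even from a specimen in which all three callers find it. The protection is to preserve caller identity and assess agreement before frequency.

1. Convert old and new results to the same gene names and match pairs regardless of order. Store each caller's orientation, breakpoints and read counts.

2. Require two of the three callers, and check this choice against confirmed positives. Do not demand all three, since every caller misses some real fusions.

3. Compute consensus frequency as the number of past patients with at least two callers supporting the pair in one sample, divided by 275. Compute a separate frequency for each caller.

4. Reject pairs with a consensus frequency over 10%, raising the limit if it does not comfortably clear the commonest driver. If only one caller finds a pair often, discount its vote and examine the other evidence. Look at which callers lie behind every high frequency, since errors can be shared.

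5. Exclude probable read-throughs, meaning same-strand neighbors under 200 kb apart. Require four supporting reads from at least one caller.

6. Let known pathogenic pairs bypass these filters when two callers agree. Put their single-caller detections on a review list, even those with one read.

The two frequency measures are reasoned remedies with little direct validation. Test the pipeline on dilutions of the control and on confirmed cases, withholding each patient from the table. Repeat without step 6 and note where each true fusion is lost, which reveals how an unlisted driver would fare. Events that few of the callers can detect, such as internal tandem duplications and intergenic breaks, need review outside the vote.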